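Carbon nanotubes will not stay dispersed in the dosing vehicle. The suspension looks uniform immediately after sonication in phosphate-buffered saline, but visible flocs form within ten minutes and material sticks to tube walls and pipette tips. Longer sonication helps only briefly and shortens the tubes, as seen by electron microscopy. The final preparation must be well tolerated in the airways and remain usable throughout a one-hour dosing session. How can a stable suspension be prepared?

Coat the tubes with albumin and a little lung phospholipid. Bare nanotubes are hydrophobic, and salt screens what little charge keeps them apart, so they reaggregate however long you sonicate. A widely used, well tolerated airway vehicle is calcium- and magnesium-free PBS with 0.6 mg/mL serum albumin, 0.01 mg/mL dipalmitoylphosphatidylcholine (DPPC) and 5.5 mM glucose. Use low-endotoxin albumin from the species being dosed, and add the DPPC from a 10 mg/mL ethanol stock.

Prepare it fresh, starting at 0.5 mg/mL nanotubes. Wet the powder to a paste in a glass vial with a few drops of vehicle, then dilute gradually. Bath sonicate for 5 to 10 minutes, followed if needed by about 5 minutes of pulsed probe sonication at low power on ice, avoiding foam. Handle the powder and probe inside containment.

Before dosing animals, run a mock session, sampling through your dosing device at 0, 30 and 60 minutes. Check for flocs by light microscopy and aim for absorbance within about 10% of the starting value. Confirm tube length once by electron microscopy. Gentle settling that reverses on mixing is acceptable, so vortex briefly before each dose and use low-retention tips.

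If flocs persist, the likeliest reason is too little coating for the surface area, particularly with single-walled tubes. Halve the nanotube concentration or raise the albumin to 1 to 2 mg/mL. If they appear only when salt is present, disperse in albumin and water first, then add concentrated PBS just before use.

The fallback is 2% serum from the same species in water, or a clinical lung surfactant diluted to about 1 mg/mL phospholipid. Pluronic F108 is useful when protein must be avoided, but can reduce the tubes' toxicity. Avoid acid oxidation, which changes the material, and harsh detergents such as SDS. Whichever you choose, give controls identically sonicated vehicle.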